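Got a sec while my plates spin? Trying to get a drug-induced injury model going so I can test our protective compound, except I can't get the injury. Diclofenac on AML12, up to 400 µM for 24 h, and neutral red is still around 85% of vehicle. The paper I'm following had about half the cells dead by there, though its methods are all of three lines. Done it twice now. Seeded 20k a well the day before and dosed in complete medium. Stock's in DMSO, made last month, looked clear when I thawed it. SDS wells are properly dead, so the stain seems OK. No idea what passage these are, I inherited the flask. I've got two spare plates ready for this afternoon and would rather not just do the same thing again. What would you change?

I'd drop the serum during dosing. Diclofenac binds albumin heavily, so complete medium cuts the free dose.

Rinse both plates and split each between complete and serum-free medium, with 0, 100, 200, 400, 750 and 1,000 µM. Match DMSO throughout, ideally at 0.5% or less, give each medium its own vehicle control, and check for precipitate. Make fresh stock if it's easy. Read one plate at 24 hours and the other at 48, then pick a condition giving about 50% loss with healthy controls.

If neither works, AML12 may be making too little reactive metabolite, as their CYP activity is low. Try an early vial at 10k per well, assuming 96-well plates, and ask the authors for their conditions. Glycolysis can also mask mitochondrial injury, so include glucose-free medium with 10 mM galactose. It may not sensitise AML12, so compare with glucose, each against its own vehicle. After that, I'd move to primary hepatocytes.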